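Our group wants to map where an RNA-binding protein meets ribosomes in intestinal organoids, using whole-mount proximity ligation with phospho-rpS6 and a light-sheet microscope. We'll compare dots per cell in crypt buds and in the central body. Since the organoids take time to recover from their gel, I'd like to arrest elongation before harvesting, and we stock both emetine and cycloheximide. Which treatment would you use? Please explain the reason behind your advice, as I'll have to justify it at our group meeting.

Most people would reach for emetine or a long, heavy dose of cycloheximide to lock everything in place. Yet emetine, or cycloheximide at 200 µg/ml for an hour, reduces one RNA-binding protein's signal with phospho-rpS6 in HeLa cells. Cycloheximide at 100 µg/ml for 15 minutes preserves it.

That observation is my reason, and its mechanism is unknown. The protein may leave arrested ribosomes, or either target may become less abundant or accessible. The strong treatments also induce eIF2α phosphorylation, but this isn't known to cause the loss. Nor is the pattern established in organoids.

Prepare drug-free organoids, mildly treated ones and a background control, all with the same harvest. Count any recovery time spent in drug as exposure. Compare treated and untreated counts within each region, because an unequal loss would distort your map. Before attributing a decrease to release, measure both targets and check the protein's position on a sucrose gradient.

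Use the mild treatment if it matches the drug-free signal in both regions. If either falls, make the map without an inhibitor.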